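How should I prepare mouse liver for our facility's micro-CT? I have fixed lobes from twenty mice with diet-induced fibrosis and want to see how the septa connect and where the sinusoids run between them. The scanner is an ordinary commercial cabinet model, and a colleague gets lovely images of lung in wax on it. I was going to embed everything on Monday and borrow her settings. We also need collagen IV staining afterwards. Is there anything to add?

Your colleague's settings were worked out on lung. A scanner that resolves lung beautifully can show little inside liver, and paraffin results vary from lab to lab, so hold most of your tissue back on Monday.

Embed one unstained spare, cut a narrow core and scan for many hours with drift correction and phase retrieval. That can reach cellular detail. Section and stain the core, and if the scan shows the features you need from those slides, stay with wax.

If it doesn't, freeze-dry, because tissue stands out far better against air. Take fixed, unstained, millimetre-sized pieces through acetic acid, PBS, ultrapure water and ethanol, in that order. Snap-freeze, lyophilise to constant mass in a dryer that tolerates ethanol, and scan in a dry, closed holder. Septa and sinusoids should become traceable. You can then rehydrate and embed for H&E and collagen IV.

Expect pieces to shrink to as little as two-thirds of their length, about 30% by volume, while mostly keeping their architecture. Support is slim and comes from human liver, so inspect for cracks and compare staining with adjacent, routinely processed tissue.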